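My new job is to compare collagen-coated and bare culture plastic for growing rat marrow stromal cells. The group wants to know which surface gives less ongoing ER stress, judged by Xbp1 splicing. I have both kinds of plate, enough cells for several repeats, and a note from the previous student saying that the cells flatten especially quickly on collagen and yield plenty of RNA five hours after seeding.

Most people would seed both plates, lyse at five hours and favor the surface with the fainter spliced band. I could end up ranking spreading that way. Freshly passaged MC3T3-E1 cells splice Xbp1 as they spread, even without trypsin, cresting at about six hours and settling within a day. Collagen might look stressful just because my cells flatten faster on it.

I need at least 24 hours of recovery before calling anything a baseline. That timing is unverified for rat stromal cells and this coating, and the effect does not occur in every line. I will therefore collect untreated wells from each surface at 3, 6, 9 and 24 hours, plus my planned 30-hour endpoint, in three independent platings. A quiet three-hour sample could just be ahead of the peak.

For each, I will calculate spliced intensity over spliced plus unspliced. Subconfluent wells undisturbed for about 48 hours on each surface will be my references, and 2 mM DTT for six hours will be my positive control. I will compare surfaces at the same time since seeding, once both have settled.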